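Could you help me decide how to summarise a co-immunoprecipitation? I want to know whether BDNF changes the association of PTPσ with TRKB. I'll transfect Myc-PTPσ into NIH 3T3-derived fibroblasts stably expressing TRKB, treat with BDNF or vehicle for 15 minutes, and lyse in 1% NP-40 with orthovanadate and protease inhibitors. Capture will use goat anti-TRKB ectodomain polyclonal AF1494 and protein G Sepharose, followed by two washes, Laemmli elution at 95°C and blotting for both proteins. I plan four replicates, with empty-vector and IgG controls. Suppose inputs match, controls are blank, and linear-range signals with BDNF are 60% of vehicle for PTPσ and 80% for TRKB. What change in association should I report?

The PTPσ you recover depends both on its association with TRKB and on how much TRKB you capture. Since the BDNF precipitates contain less receptor, the raw 40% fall in PTPσ overstates the change per receptor, and you should divide by the TRKB signal from the same precipitate.

One possible concern is that the polyclonal also recognises TRKA. To distort the ratio, TRKA would have to make up a substantial share of the captured receptor. NIH 3T3 cells have little or no endogenous TRKA, and yours are engineered to express TRKB, so even some cross-reactivity would be immaterial.

It is also worth considering why TRKB recovery falls when inputs match. Bound BDNF could mask some ectodomain epitopes, biasing capture towards unoccupied receptors. For that to explain away the result, however, the missing 20% of TRKB would have to carry 40% of the associated PTPσ, or twice the average load. Nothing here suggests such enrichment, and a polyclonal's multiple epitopes make complete exclusion of occupied receptors unlikely.

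I would report that BDNF reduced PTPσ co-precipitation per unit of recovered TRKB by about 25%, since 0.60 divided by 0.80 is 0.75. Calculate the PTPσ/TRKB ratio within each precipitate, express it relative to its matched vehicle sample, and summarise the four values alongside the input and TRKB recovery blots. Describe this as reduced association after 15 minutes of BDNF, since co-precipitation does not measure affinity or establish direct contact.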